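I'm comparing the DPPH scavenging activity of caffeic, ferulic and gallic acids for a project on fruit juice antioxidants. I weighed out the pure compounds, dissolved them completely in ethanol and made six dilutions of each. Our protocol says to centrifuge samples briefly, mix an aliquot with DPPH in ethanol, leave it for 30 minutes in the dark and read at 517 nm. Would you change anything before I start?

DPPH readings arise as antioxidants bleach a purple radical, so they reflect whatever reaches the reagent. With cloudy extracts, an early spin can remove reactive particles, which is why those are better reacted first and filtered just before reading. Your pure compounds are completely dissolved, so spinning takes nothing away. Follow your protocol as written, with equal incubation times and a control containing ethanol in place of sample. Calculate percentage scavenging as 100 × (1 − sample absorbance / control absorbance), and compare the molar concentrations that give 50%.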